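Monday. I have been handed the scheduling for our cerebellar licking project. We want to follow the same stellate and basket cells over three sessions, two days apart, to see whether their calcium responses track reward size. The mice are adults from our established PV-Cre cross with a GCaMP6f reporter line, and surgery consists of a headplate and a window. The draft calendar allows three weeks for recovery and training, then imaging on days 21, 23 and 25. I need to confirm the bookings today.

Is day 21 too late? It could be if we were injecting AAV-hSyn-D3cpv. Interneurons near that injection may last only until about day 6, or day 12 with mannitol, and I would have to count backward from there. But our mice inherit their indicator. Nothing is injected, so surgery does not start a rapid viral buildup, and there is no such deadline to beat. Mannitol would have no virus to disperse. The three weeks usefully let the window settle and the mice learn. I will confirm days 21, 23 and 25.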